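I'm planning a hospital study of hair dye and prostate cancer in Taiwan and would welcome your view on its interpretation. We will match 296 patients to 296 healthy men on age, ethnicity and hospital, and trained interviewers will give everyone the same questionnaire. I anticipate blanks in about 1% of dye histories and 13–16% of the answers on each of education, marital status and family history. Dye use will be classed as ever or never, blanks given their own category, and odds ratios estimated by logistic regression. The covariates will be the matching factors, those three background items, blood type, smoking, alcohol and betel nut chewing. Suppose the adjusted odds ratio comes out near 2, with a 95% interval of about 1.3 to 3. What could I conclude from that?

Giving blanks their own category deserves a look first. That approach works best when a blank hides little that matters, because men within the category go unadjusted for that item. Here, though, about 85% of men remain adjusted for each item, so roughly a seventh of its confounding would survive. Even if these three items together inflated the crude odds ratio by a generous 50%, the remainder would be roughly 6%, far short of a doubling. Blanks would matter more if they were strongly tied to both disease and dye use, which a cross-tabulation and multiple imputation can check. The 1% of missing dye histories, about six men, is too few to matter.

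The case-control method also relies on both groups remembering equally well. Patients may search their past harder, but dyeing one's hair is deliberate, usually repeated and easy to recall as ever or never. Controls would have to omit roughly a third or more of their true use to create this result, which seems unlikely.

Finally, the controls must represent the population that produced the cases. Healthy hospital attendees may differ in income or grooming, but matching and adjustment for education and habits should limit this, and nothing you describe suggests a twofold distortion.

You could conclude that ever using hair dye is associated with about twice the odds of prostate cancer in this population, with anything from a modest increase to a tripling compatible with the data. The handling of blanks is unlikely to explain it. One observational study would not establish causation, although a gradient with duration or frequency of use would strengthen the case.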